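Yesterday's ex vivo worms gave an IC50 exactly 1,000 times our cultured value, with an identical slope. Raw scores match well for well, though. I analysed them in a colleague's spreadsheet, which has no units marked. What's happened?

This is almost certainly a units mismatch, such as nM versus µM. Matching scores from the same dilution series mean matching potency, and multiplying every concentration by 1,000 shifts the IC50 without changing the slope.

1. Compare the spreadsheet's concentration column with your bench notes. A 10 µM top dose entered as 10,000 would explain it.
2. If those agree, look for a factor of 1,000 in the formulas, or an offset of 3 in the log concentrations.
3. Paste your cultured data into a copy of the sheet. That IC50 should also come out 1,000 times higher, confirming the cause.

Then label the units and refit both datasets together, or in your usual software. There's no need to repeat the assay.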